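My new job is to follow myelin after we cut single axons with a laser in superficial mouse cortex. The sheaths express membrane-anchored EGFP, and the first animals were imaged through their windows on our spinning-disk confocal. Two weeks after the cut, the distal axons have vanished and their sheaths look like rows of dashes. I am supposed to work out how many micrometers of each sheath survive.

Those dashes belong to sheaths without axons, so dim membrane may still join them. A spinning disk is still confocal and can miss such links, which means adding up dashes probably overstates loss. I will use two-photon excitation at 920 nm from baseline onward, with settings tuned on sheaths already lacking axons. I will trace dashes and links together, deducting only retracted ends and signal-free gaps over about 1.5 µm. The bias has not been quantified, so I will image some sheaths both ways. Our existing lengths are likely lower bounds.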